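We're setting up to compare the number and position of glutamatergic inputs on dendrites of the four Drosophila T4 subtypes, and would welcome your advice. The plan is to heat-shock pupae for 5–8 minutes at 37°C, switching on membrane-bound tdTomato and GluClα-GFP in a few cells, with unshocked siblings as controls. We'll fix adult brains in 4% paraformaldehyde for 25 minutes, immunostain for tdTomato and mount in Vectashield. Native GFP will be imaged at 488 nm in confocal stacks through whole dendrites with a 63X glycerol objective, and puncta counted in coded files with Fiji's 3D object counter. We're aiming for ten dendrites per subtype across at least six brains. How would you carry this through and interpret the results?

Let's sketch one T4 dendrite, roughly 10–15 µm across, with a few dozen glutamatergic inputs. Could neighbours blur together? We resolve roughly 0.25 µm laterally and 0.7 µm axially, so we may merge occasional pairs, but most sites should separate in an isolated cell. To distort our comparison, merging would have to differ substantially between subtypes, which is unlikely for such similar arbors.

Could tagged receptor form extra clusters? It could, but clustering depends on postsynaptic anchoring, and we use the same construct throughout. Checking that counts do not track overall GFP brightness should suffice.

So we go ahead. We confirm that unshocked siblings show little labelling, choose isolated dendrites in medulla layer 10, and assign subtypes a to d by their axon terminals in lobula plate layers 1 to 4. We take steps of about 0.25 µm, mask with tdTomato, apply consistent threshold and size limits, and record each punctum's normalised position from base to tip.

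We expect similar counts across subtypes, concentrated towards the distal tips where Mi9 provides input, with the pattern rotated according to each dendrite's orientation. We can read these puncta as good estimates of the number and position of GluClα-containing inputs.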